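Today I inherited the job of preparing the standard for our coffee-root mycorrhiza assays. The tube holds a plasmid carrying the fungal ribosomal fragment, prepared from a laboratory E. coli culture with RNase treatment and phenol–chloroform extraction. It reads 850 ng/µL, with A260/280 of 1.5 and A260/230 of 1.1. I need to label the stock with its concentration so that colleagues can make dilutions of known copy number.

Poor ratios do not always justify more work. With phenolic-rich roots put through an inhibitor-removal kit, leftover plant compounds can absorb strongly while a short endpoint PCR still works. For those extracts, I would dilute and try amplification before replacing anything.

This DNA came from bacteria, though, so there are no root compounds to explain the numbers. The ordinary interpretation applies: the prep probably contains leftover phenol or protein. Phenol absorbs at 260 nm and inflates the very concentration I have to report. Getting a band would not make that figure right, so I will clean the prep as usual.

1. I will check the instrument against the buffer the plasmid is dissolved in and repeat the scan. A peak shifted towards 270 nm would point to phenol.
2. In the fume hood, I will mix the sample with an equal volume of chloroform, spin it and transfer the upper aqueous layer to a fresh tube.
3. I will add 0.1 volume of 3 M sodium acetate at pH 5.2 and 2.5 volumes of cold ethanol, chill the tube and spin it at full speed for 15 minutes.
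4. I will wash the pellet twice with 70% ethanol, dry it briefly and dissolve it in 10 mM Tris.
5. I will measure again, looking for A260/280 near 1.8 and A260/230 around 2.0–2.2. If the ratios stay low, I will make a fresh column prep.
6. I will confirm the concentration with a fluorescent DNA dye and check the plasmid on a gel.
7. I will calculate copies per µL as ng/µL × 6.022 × 10¹⁴ ÷ (660 × total plasmid length in bp).

I expect the concentration to fall after cleanup. The new value is the one that goes on the label.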